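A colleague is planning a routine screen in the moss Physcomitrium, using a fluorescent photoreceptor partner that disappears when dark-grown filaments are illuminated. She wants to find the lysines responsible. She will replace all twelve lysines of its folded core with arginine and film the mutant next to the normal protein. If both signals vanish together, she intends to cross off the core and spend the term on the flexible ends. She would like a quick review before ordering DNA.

Subdividing only the blocks that stabilize a protein is customary, but it can throw away the site being sought. In Arabidopsis female spore mother cells, histone H1.1 carrying a large folded-domain block disappears normally, whereas just one of those substitutions makes it persist. She should allow for the same behavior in moss, although it is not established there. If her core mutant vanishes, she should keep all twelve candidates, rank them by ubiquitination evidence, and film the leading single-site mutants beside wild type, scoring several independent lines blind.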